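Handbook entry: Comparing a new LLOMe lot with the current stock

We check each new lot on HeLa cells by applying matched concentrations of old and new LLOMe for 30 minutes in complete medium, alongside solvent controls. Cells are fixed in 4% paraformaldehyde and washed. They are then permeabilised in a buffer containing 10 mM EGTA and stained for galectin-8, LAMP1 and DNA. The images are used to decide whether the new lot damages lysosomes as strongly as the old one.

Use the ordinary galectin-8 count for this comparison. Calcium chelation is a concern when it acts inside living cells during injury, as BAPTA-AM does. It can then prevent galectin-8 recruitment despite continuing damage, and galectin-3 becomes the better basis for comparison. In this procedure, the only chelator arrives after fixation, when galectin-8 has already been recruited and crosslinked in place. It cannot have influenced that recruitment.

1. Image both lots in one session with identical settings, avoiding saturated pixels. Changes in exposure would otherwise look like changes in potency.
2. Choose fields using the DNA channel. This stops you from favouring cells with striking puncta.
3. Outline the cells, then segment galectin-8 and LAMP1 with thresholds held constant across the plate. Consistent rules make the counts comparable.
4. Count galectin-8-positive lysosomes per cell, keeping cells with none. Dropping those cells would exaggerate weak responses. If lysosome numbers differ between wells, use the positive fraction so that abundance does not masquerade as damage.
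5. For each lot and concentration, subtract the solvent mean from the treated mean. The remainder is the damage attributable to LLOMe.
6. Plot both dose-response curves and compare their rising portions. At the plateau, even a weaker lot can give a full response.
7. Repeat on three separate days and pair the lots by day. Cells sharing a well are not independent replicates, and sensitivity varies between cultures.
8. Divide the new lot's corrected count by the old lot's at a concentration near the middle of the curve. Accept the lot if the ratio falls within a tolerance set beforehand, so that the result does not shape the criterion.

Read a consistently lower count as weaker damaging activity, and adjust the working concentration or replace the lot.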